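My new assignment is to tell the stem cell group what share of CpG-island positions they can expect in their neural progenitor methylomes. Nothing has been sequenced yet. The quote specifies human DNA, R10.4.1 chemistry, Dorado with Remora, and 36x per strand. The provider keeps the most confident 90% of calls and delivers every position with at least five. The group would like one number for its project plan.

My first instinct is to say nearly all, since more than thirty calls should remain on average. But the average hides where the discards land. Certain positions probably give an unclear signal on almost every molecule, and islands are hit especially hard. Buying more reads may do little for them.

I'll tell the group to plan on about 90%, less whatever ordinary low coverage takes. I'll add that this is a thinly supported allowance that may shift with the model version.

To replace it, I'll request unfiltered calls from the first library. After setting the cutoff once for the entire genome, I'll compare each strand-specific site's starting count N with its surviving count V. The number I want is sites with N ≥ 5 yet V < 5, as a share of all island sites. I'll show N < 5 beside it and do likewise for promoter classes and GC bands.

They should also hear that the absent sites seem to lean unmethylated, so the delivered table could make their islands look more methylated than they are.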